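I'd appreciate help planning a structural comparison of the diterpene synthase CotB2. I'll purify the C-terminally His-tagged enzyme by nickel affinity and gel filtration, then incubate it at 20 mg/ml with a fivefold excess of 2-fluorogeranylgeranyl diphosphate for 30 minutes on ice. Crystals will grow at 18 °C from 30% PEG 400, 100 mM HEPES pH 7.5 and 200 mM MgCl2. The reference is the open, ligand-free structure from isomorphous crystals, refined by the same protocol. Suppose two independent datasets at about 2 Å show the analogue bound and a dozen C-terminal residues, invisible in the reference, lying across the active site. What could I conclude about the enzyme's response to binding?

The natural interpretation is that binding the substrate analogue orders the flexible C-terminus into a lid, taking CotB2 from an open to a closed state. This fits class I terpene synthases, in which the diphosphate and magnesium ions recruit surrounding residues and shield the reactive carbocations from water.

Could neighbouring molecules in the crystal be folding the tail instead? That would be a serious possibility if the complex packed differently from the reference. Here the crystals are isomorphous, so the tail has essentially the same neighbours in both, yet it becomes ordered only with the analogue present. Packing alone cannot explain that difference. The complex also forms in solution before crystallisation, and two independent datasets at about 2 Å are sufficient to trace a dozen ordered residues reliably.

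You could therefore conclude that analogue binding induces the C-terminus to fold over and close the active site. Show omit density for the ligand and tail, and describe the contacts linking the lid to the diphosphate and the rest of the pocket.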